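Can a convincing straight line give the wrong number? Chemists rate MRI contrast agents by the slope of water's relaxation rate against concentration, which assumes constant potency. Some peptide-bearing agents grow more potent when concentrated, probably by clustering, so the slope overstates their dilute performance. An untested assumption has passed its error to the quantity being estimated.

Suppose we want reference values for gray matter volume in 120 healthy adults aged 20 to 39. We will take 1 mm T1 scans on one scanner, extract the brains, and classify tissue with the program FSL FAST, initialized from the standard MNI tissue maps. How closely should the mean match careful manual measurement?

Here too, something is accepted before the data are consulted, and the estimate must accommodate it. The MNI maps, called priors, correspond to constant potency, and the tissue volumes to the slope. A starting guess sounds milder than a fixed assumption, but FAST does not fully forget it. The direction has to be learned by observation: this setting appears to label too much white matter and too little gray. Expect a precise mean that is probably low, even in people this young.

Averaging those segmentations into new priors would preserve some of the bias. Instead, segment each scan without priors, warp the tissue maps to a template for each decade of age, and average them. Register these priors to each participant and segment again, using them for both initialization and final classification (`-A`, `-a` and `-P`). Take the reference values from that second pass.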